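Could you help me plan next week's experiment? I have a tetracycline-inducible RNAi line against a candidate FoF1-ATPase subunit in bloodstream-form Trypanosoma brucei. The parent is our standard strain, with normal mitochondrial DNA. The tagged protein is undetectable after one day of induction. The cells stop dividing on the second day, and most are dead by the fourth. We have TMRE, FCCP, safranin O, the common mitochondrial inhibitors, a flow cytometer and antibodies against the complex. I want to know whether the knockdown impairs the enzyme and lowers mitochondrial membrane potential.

Bloodstream trypanosomes have far more FoF1-ATPase than they need, so a large partial loss can leave growth and TMRE staining normal. In such lines, you would expose the defect by testing sensitivity to carboxyatractyloside, which restricts ATP import through the ADP/ATP carrier.

Your cells, however, stop dividing on day two and then die. If the ATPase is responsible, its reserve is already exhausted, and ordinary TMRE staining will show it. A drug sensitivity screen would also need continued growth. Go ahead with direct measurements, and take them early.

1. Set up the RNAi line and its parent, each with and without tetracycline, in three independent cultures. Count cells and sample at 0, 12, 24, 36 and 48 hours.
2. Stain equal numbers of cells with a nonquenching concentration of TMRE for 30 minutes at 37 °C. Include an FCCP-treated aliquot of each sample as the depolarized baseline.
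3. Gate on live single cells, using a compatible viability dye. Subtract the FCCP median from each sample's median, then divide the induced value by the matching uninduced value.
4. At an early time point, run blue native immunoblots with equal loading. Look for loss of FoF1 monomers and dimers. Accumulation of free F1 would point to a defect in Fo.
5. Permeabilize cells from the same time point with digitonin, add safranin O, and record polarization after adding ATP. Confirm that oligomycin abolishes the response in uninduced cells.
6. Blot for the ADP/ATP carrier, since losing it could also weaken that response.

The order of events matters most, because dying cells depolarize for many reasons. Loss of complexes and potential while the cells are still intact supports an ATPase defect. If the potential falls only as they die and the complexes persist, look for another essential function.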